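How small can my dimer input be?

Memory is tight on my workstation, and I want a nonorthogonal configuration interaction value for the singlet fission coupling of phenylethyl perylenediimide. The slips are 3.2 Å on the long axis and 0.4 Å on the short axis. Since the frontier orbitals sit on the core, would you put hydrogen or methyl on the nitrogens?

Best answer: Go one carbon beyond methyl. For your molecule at those slips, both of your options yield a coupling around 40% lower than the complete phenylethyl chains give. You wouldn't notice from the excitation energies, which barely respond, or from comparing the two caps, which err together. Ethyl narrows the gap to about a tenth. Its reliability at other slips isn't settled, so compare against full chains if you later move the molecules. For the present input, put ethyl on all four nitrogens, oriented as in the crystal.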